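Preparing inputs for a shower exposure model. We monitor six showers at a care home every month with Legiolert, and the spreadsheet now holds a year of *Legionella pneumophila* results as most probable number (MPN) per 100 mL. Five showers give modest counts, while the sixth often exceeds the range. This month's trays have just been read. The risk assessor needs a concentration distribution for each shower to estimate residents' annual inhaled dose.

Each MPN comes from counting wells that turned brown or cloudy, which other bacteria can also cause. One such resident can saturate a shower's trays month after month while its neighbors give true positives, distorting the modeled dose.

1. Before discarding any tray, test randomly chosen large and small positive wells from it by *L. pneumophila*-specific PCR under BSL-2 containment. Do this for every tray, because one shower cannot vouch for another.
2. Choose the number for the certainty needed. If all n confirm, the one-sided 95% lower bound on the true fraction is 0.05^(1/n), or 74% for ten.
3. If all confirm, supply the MPN and n. Otherwise, test the remaining positives and recalculate from confirmed wells, or mark the tray unquantifiable. MPN is nonlinear, so scaling by the confirmed fraction fails.
4. Compare each shower with plates and qPCR from concentrated water, because saturation with negative plates and sporadic detections suggests interference.
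5. Label older readings without trays presumptive, and resample. Model only confirmed values, treating saturated ones as lower bounds.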